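A cancer vaccine screen is meant to find antigens that rouse killer T cells. Mice are commonly examined when the response to the vaccine's viral carrier peaks, but responses to a tumor's self-antigens can build for weeks longer, so useful candidates may be discarded.

Worm odour assays can be similarly unfair. Washed touch-insensitive mutants linger in clumps while normal worms set off, leaving them less time and a staler scent, which probably understates their attraction. Both tests let the quick set the clock for the slow.

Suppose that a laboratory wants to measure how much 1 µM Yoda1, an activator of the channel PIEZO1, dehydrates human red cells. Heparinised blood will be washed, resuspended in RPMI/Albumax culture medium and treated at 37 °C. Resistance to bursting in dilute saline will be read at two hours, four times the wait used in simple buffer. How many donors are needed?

Here buffer sets the pace, and cells in medium are the stragglers. Extra donors would only add confidence to a misleading "no effect". The worms need a head start because their scent fades, whereas these cells need a later reading.

This dose dehydrates red cells within 30 minutes in saline containing 2 mM calcium, but takes about 6 hours in RPMI/Albumax, probably because calcium is scarcer. Expect overlapping curves through roughly 3 hours. Pilot about four donors at 0.5, 3, 6 and 24 hours, with matched vehicle throughout and a 30-minute saline positive control. Then calculate donor numbers from the late shifts.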